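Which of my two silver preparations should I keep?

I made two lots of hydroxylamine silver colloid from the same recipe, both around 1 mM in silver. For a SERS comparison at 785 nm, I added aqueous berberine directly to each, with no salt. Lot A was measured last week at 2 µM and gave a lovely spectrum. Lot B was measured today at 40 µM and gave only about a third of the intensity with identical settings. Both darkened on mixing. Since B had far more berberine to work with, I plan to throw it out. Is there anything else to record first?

Best answer: Discarding B now would blame the synthesis for a difference that your dosing alone could produce. An equally good lot would be expected to look severalfold worse at 40 µM than near 1 µM.

In your mixtures, the positively charged berberine is what draws the particles into enhancing clusters. Around 1 µM it does this best. Between 10 and 100 µM you get a low, fairly flat response, and down at 0.1 µM you see nothing. Excess berberine may restabilise particles by reversing their charge, but that has not been established.

Redo the comparison like this.

1. Take unused colloid from each lot. Combine 1.9 mL with 0.1 mL of 20 µM berberine to reach 1 µM, and acquire straight away.
2. Use the area between 1242 and 1308 cm⁻¹ as your score. Run repeats with the same delay after mixing, and do not read much into a gap of 5-10%.
3. Collect an extinction spectrum of each mixture. A stronger band near 700 nm points towards a better dose. The darkening you saw shows only that some aggregation occurred, which also happens with an overdose.
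4. If B remains weak, give a fresh portion less berberine, say 0.5 µM. Then map both lots at 0.1, 1, 10 and 100 µM and fill in near the highest point. The 1 µM figure comes from limited evidence on one recipe, so this check is worthwhile. Calculating monolayer coverage is too uncertain to find the maximum for you.
5. Plot a few other bands, each normalised, against concentration. Matching curves argue against a change in how berberine sits on the silver.

Rank the lots only at a shared concentration near the maximum. That also applies to enhancement factors, which divide by all the berberine added, whether or not it adsorbs.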